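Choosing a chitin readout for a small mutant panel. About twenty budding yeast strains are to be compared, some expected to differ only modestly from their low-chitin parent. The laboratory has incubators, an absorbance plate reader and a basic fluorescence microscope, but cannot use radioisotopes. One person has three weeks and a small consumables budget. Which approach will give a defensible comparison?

Use a colorimetric Morgan-Elson assay, which measures chitin chemically and suits your plate reader. Extract about 50 mg of weighed, log-phase cells in 6% KOH at 80°C for 90 minutes, wash, and digest with chitinase for one to two days. Develop with borate and Ehrlich's reagent, then read at 585 nm against N-acetylglucosamine standards. Choose an enzyme preparation with N-acetylglucosaminidase activity, because the assay needs monomers.

Spend week one checking that the parent reads well above the blank, using more cells if necessary. Then run three or four independent cultures per strain, with the parent, wild type and chs3Δ in every batch.

If enzyme is too expensive, hydrolyse walls in 6 M HCl and assay glucosamine. Calcofluor staining and plates make useful supporting evidence, but are too indirect to stand alone. For plates, pilot 50 µg/mL in synthetic complete medium buffered to pH 7. YPD can hide modest chitin gains at that dose, and at 100 µg/mL can inhibit mutants with no extra chitin.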